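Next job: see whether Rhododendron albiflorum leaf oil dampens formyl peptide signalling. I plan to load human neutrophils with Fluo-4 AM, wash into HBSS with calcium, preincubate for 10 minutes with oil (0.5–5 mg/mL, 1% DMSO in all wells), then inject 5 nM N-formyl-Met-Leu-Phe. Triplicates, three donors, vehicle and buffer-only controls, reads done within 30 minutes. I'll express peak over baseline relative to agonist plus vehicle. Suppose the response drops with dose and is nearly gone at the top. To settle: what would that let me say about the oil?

Your ratio falls if signalling is blocked, but also if the cells have lost their dye or their calcium is already high before the peptide arrives. The vehicle and buffer wells contain no oil, so they cannot separate these possibilities.

Membrane damage is my main concern. Taking the oil as terpenes of roughly 200 g/mol, 0.5–5 mg/mL is nominally about 2.5–25 mM. That is far above the aqueous solubility of typical sesquiterpenes, even with 1% DMSO, so you will have an emulsion, with no serum protein to buffer it. Such exposure can permeabilize membranes within minutes, so a short assay offers little protection. Calcium would enter and Fluo-4 would leak into calcium-rich HBSS, raising the baseline and leaving little room for a peak. Most cells would have to be affected to abolish the response, but that is quite likely at these doses.

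Even at tolerated doses, the oil could itself raise calcium during the preincubation. Lipophilic terpenes can do this, depleting stores or desensitizing the cells to the next stimulus. If you only start recording just before injection, you could miss that first transient and mistake its aftermath for receptor inhibition.

As it stands, you could say only that the oil reduces the measurable Fluo-4 response, and I would expect membrane injury to explain much of the loss at the top. I would retitrate at roughly 0.5–50 µg/mL, record from before oil addition, and inspect raw baselines. Check propidium iodide exclusion under the same buffer and timing, and finish with ionomycin to confirm that the cells retain responsive dye. Suppression in intact cells would support dampened signalling, with an earlier oil-evoked transient pointing to desensitization. Calling it selective for formyl peptide receptors would also require a preserved response to another agonist, such as CXCL8.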